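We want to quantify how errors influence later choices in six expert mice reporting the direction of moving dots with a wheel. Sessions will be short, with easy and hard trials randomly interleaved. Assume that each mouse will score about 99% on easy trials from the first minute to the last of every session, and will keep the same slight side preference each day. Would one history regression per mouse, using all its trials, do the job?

Yes, it would. Such regressions become misleading when engagement or bias varies. In trained mice they can show error repetition that barely fades over seven trials, probably because the animals spend spells ignoring the stimulus and choosing one side. That calls for splitting trials by engagement.

Your mice would miss about half the easy trials during such a spell, so near-perfect performance throughout leaves no real room for one. Their side preference is also constant across days, which means a single intercept will absorb it.

Within each session, define win_k as the choice k trials earlier, +1 for right and −1 for left, when it was rewarded, and zero when it was not. Define err_k the same way for unrewarded choices. For lags one to seven, fit

logit P(right) = bias + motion terms + Σ(a_k·win_k + b_k·err_k).

Plot b_k against lag with confidence intervals, reading negative values as switching and positive ones as repetition. Nearly all the errors will come from hard trials, so keep plenty of those in the schedule. Go ahead with the pooled fit and report its weights.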